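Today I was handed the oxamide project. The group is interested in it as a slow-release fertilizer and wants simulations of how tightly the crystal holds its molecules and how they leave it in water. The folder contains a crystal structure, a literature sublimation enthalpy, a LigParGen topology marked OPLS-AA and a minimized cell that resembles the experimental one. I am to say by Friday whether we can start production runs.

The label on that topology tells me little. LigParGen works out charges molecule by molecule, whereas the OPLS-AA tables give them by atom type, so I should treat these as two force fields. In urea, the much stronger generated charges seem to destroy the room-temperature crystal, leaving a dense amorphous solid instead of just a different polymorph. The minimized cell and cohesive energy can look respectable anyway, so nothing in my folder settles this.

Oxamide is also small and strongly hydrogen-bonded. Still, the evidence concerns one compound, and the role of the charges is inferred. I have reason to test, but no grounds to predict collapse.

First I'll build a tabulated control and see whether the generated charge gap between amide hydrogen and carbonyl oxygen is much wider.

Then comes the run that deserves most of my week. Each model gets a periodic block of about 5 × 5 × 5 cells, at room temperature and ambient pressure for at least 10 ns, with the axes scaling separately. I'll compare the packing with experiment, looking for ordered distortion as well as disorder. If order disappears, molecules frozen in position and orientation mean an amorphous solid, and moving ones mean a melt. A somewhat high density alone won't worry me.

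Only if order survives will I take mean potential energies, compute E(crystal)/N − E(isolated molecule) for my N molecules, and set its magnitude beside the sublimation enthalpy.

Survival could be trapping, so I'll also run hotter and start from another polymorph if one is available. Superheating means I can't read a melting point from that.

Last, I'll simulate dilute through supersaturated solutions in a single water model, checking density, radial distribution functions and diffusion, which is the mean-square displacement slope divided by six. High density with slow diffusion would suggest overbinding, although oxamide's low solubility may make this check insensitive.

I'll approve production only for a model that passes both the packing and solution checks.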